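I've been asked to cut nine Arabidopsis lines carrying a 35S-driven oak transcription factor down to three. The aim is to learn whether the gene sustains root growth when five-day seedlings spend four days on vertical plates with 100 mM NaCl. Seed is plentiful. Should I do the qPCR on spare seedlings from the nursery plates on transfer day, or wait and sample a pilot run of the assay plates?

The two samples lie on opposite sides of the treatment, and the earlier one stands in for the later only if expression holds steady. I have no grounds to assume that. Stress can affect a promoter, even a supposedly constant one, and it can also shorten the life of an RNA.

Nursery seedlings would tell me how much oak transcript goes into the assay. If it then fades on salt, roots may grow no better than wild type, and I'd write off a gene that was barely present. I don't know that it will fade, but a strong 35S signal doesn't rule it out.

I'll wait for the pilot, then. All nine lines and wild type will go onto both salt and salt-free plates at five days. I'll harvest after 24 hours and again on day four, with three independent pools for each combination, and confirm that my reference genes hold still. Comparing the two media will show what each line keeps, and that figure will go beside its root length. A loss in one line would point to its insertion, while a shared loss would point to the construct and make a negative result uninformative. The three I keep will be those with the most transcript while on salt.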